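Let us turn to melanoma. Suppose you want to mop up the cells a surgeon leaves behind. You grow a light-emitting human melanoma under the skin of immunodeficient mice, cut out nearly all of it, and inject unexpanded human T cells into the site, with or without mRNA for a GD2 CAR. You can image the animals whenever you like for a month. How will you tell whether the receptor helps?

Counting cures may tell you little. In comparable glioblastoma xenografts, unexpanded cells lacking any CAR can clear roughly 80–100% of remnants. So look early, while the receptor is still expressed. Image after surgery and every two days through day 8, and make the change in log signal, against same-donor mock cells, your primary endpoint. Consider expanding the cells for five days to lower the background. The evidence is slim and may not carry over to melanoma, so first pilot your own cells to see when control tumors start shrinking.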